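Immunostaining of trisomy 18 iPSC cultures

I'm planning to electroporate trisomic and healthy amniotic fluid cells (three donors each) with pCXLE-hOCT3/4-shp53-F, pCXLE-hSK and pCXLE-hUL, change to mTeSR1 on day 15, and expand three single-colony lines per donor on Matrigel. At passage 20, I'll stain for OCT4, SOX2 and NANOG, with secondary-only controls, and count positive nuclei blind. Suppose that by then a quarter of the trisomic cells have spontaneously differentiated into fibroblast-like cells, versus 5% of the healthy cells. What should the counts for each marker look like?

My first concern is that the plasmids encode OCT4 and SOX2 but not NANOG, so lingering vector could keep two markers on in differentiated cells. Would enough survive? Twenty passages at roughly three to four doublings each gives 60–80 divisions. Even at a slow loss of about 5% per division, only some 2–5% of cells would retain episomes, and faster loss or silencing would leave far fewer expressing them. Applied to the differentiated quarter, that adds about one percentage point at most, against a 20-point gap. An occasional line could carry integrated vector, but it should stand out among nine per group.

Could leftover endogenous protein blur the counts instead? These factors turn over within hours to about a day, whereas becoming fibroblast-like takes several days, so those cells should already be negative. NANOG usually falls first and varies even within good colonies, which could lower its count slightly. SOX2 persists in neural progenitors, but fibroblast-like morphology makes those an unlikely major contributor.

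So I'd expect OCT4, SOX2 and NANOG each to label about 75% of trisomic nuclei and 95% of healthy nuclei, with NANOG perhaps a few points lower in both. Compact colonies should be positive and the fibroblast-like cells negative, provided the denominator includes all DAPI-stained nuclei, including those between colonies. If one line showed OCT4 or SOX2 in flat, NANOG-negative cells, I'd check it for residual vector by PCR.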